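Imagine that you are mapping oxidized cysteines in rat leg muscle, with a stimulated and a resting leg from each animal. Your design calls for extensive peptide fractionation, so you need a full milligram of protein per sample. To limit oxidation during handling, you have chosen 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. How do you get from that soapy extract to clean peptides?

You use SP3, in which ethanol drives protein onto carboxylate magnetic beads, and you use it at the pH you already have. That is the thing to remember today.

Some of you will object that the beads are negative, and so is protein coated in SDS. Others will recall that native albumin stays dissolved in plenty of alcohol. You would predict that most of the sample goes down the drain, yet you should expect about nine tenths or more to bind. These proteins are unfolded. We think ethanol weakens the detergent's hold and aggregates them, while all that buffer screens the charges.

Let us walk through it. Lyse with 100 mM N-ethylmaleimide to block free thiols, leaving it out of your total-thiol controls. It will not spoil your yield. Shear the DNA, which otherwise hinders binding, and heat at 55 °C for 30 minutes.

Now mix your milligram, in 500 µl, with 5 mg of drained beads for five minutes. Add 500 µl of absolute ethanol and shake for another five. After two minutes on the magnet, draw off the liquid and save it. Wash five times with 80% ethanol. Digest on the beads in 50 mM HEPES, pH 7.7, with 10 µg each of trypsin and Lys-C, since the pair misses fewer sites than trypsin alone. Collect the peptides, elute again and pool.

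How do you know it worked? Assay the saved liquid against standards in the same mixture, multiply by its volume and divide by your milligram. If far more than 10–20% escaped, examine the blank, the ethanol, the bead dose and the DNA first. Count peptides separately, because even a sound preparation may return only half.

Our knowledge here rests on albumin and mammalian lysates, so try a small portion first with anything more acidic, very dilute or unusual.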